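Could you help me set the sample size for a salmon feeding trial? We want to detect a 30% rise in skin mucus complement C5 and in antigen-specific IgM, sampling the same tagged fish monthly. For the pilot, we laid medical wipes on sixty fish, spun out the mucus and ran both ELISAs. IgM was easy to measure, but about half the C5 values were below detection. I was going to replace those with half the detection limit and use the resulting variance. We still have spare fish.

Settle C5 collection before calculating power. Wipes tend to preserve salmon IgM but retain C5, so your nondetects and variance may partly reflect the wipe. Adding fish will not restore lost protein.

1. Scrape about twenty spare fish and divide each sample into 300 µL aliquots.
2. Load 0.45 µm centrifugal filters containing comparable amounts of wipe or gauze, plus a control without absorbent. Spin at 13,000 × g for ten minutes at 4°C.
3. Assay both targets against dilution curves, with matched aliquots on one plate. Percentage recovery is 100 × absorbent concentration / control concentration.
4. Choose a material for each target that recovers it consistently well in weak and strong samples. Expect wipes for IgM and gauze for C5, although the evidence is thin and supplies no correction factor for your pilot.
5. Confirm that gauze collects enough from live fish without damaging skin. Repeat the pilot with separate pieces, separate tubes and fixed body positions.
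6. Calculate sample size from the new fish and tank variances, using whichever protein demands more replication.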